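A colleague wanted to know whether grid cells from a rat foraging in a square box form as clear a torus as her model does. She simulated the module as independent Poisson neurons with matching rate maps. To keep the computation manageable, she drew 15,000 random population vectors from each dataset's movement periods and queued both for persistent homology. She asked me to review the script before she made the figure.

Her draw could decide the winner. Random sampling largely erases the recorded torus but favors the Poisson one, while keeping the most active vectors does the opposite. I asked her to make both rules the main analysis, adding each dataset's 15,000 vectors with the highest mean activity and processing all subsets identically. She also needs a control simulation, with every rate multiplied by one shared, rectified sum of cosines at her spike spectra's peaks, scaled to average one. It should respond to selection like the recording. If the ranking reverses between rules, she should report that reversal.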